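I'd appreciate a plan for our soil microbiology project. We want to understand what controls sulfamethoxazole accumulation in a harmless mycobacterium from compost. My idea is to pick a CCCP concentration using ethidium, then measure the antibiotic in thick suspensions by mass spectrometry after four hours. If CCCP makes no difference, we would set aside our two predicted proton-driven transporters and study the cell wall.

That result would be too weak to exclude them. For linezolid in M. abscessus, depleting such a transporter raises accumulation even though an ethidium-active CCCP dose does not detectably do so. Check your isolate by testing both compounds side by side, with and without CCCP, in the same thick, four-hour suspensions.

Then try inducible knockdown of each transporter, measuring sulfamethoxazole before depletion, after depletion and after complementation. An increase followed by rescue supports a role in limiting accumulation, although direct export remains unproven. Call a negative "no detectable CCCP effect" and pursue both genes.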